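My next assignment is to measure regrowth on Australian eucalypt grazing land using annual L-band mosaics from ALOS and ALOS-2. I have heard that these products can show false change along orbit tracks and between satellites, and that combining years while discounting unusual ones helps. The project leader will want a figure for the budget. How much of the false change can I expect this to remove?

I can't promise a percentage. The screening is workable, but it hasn't been shown to beat plain averaging or moisture correction. The effects are known from southern African woodland, where sensors can differ by about 1 dB and moisture doesn't fully explain the discrepancy. That gives me a reason to check my eucalypts.

Screening misses bias shared by a whole period, so cross-calibration comes first. I'll use stable stands away from wetlands and steep slopes, accepting that any real average growth in them will disappear with the offset.

Next I'll compare every early year with every late year, mask path segments with anomalous change, and weight each year by its surviving pairs when I average the periods. Composites may hide disturbances lasting a year or two.

To measure the benefit, I'll withhold some stable stands and compare their apparent change under screening and plain averaging, checking also that path edges fade and known clearings survive. I'll test moisture correction before dismissing it. I'll budget for that comparison and quote only the reduction I measure here.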